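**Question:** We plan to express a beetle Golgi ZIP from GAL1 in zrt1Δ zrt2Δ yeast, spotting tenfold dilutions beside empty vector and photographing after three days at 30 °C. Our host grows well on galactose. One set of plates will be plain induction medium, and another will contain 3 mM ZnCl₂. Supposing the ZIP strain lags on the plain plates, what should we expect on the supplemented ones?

**Best answer:** Poor galactose use is the usual worry, but your host handles that sugar well.

Think instead about the fact that your protein moves something between two compartments of one cell. Any such transfer leaves less on one side and more on the other, and either change can be harmful. When the cell has trouble acquiring the substance, we tend to notice only the loss.

Here the Golgi loses zinc and the cytosol gains it. You might expect a supplement to refill the Golgi and restore growth, but an ER/Golgi ZIP can slow even this host, probably by overloading the cytosol. That rests on one insect protein. If yours is similar, the lag will worsen on zinc, and you could mistake a working transporter for a merely toxic one. Nor would worsening prove transport, since two unrelated stresses can add up. Improvement on zinc would suggest organelle depletion instead.

The more informative plate takes zinc away. Spot both strains on galactose with 20 µM TPEN, a chelator that enters cells, and reduce the dose if the vector strain struggles. Look for the ZIP strain itself growing better than on plain galactose, because inhibiting the control also narrows the gap. Removing zinc should not relieve the burden of making a protein, so you can report such a rescue as consistent with zinc transport into the cytosol.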